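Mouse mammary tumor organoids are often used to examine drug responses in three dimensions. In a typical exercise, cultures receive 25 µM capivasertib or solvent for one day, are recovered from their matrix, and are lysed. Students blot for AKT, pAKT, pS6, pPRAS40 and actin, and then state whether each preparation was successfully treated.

A hasty report would dismiss a weak AKT band as poor organoid recovery. However, lengthy treatment with ATP-competitive inhibitors such as capivasertib can itself diminish AKT protein. Judge recovery by actin, and express each band/actin value relative to the solvent control. Accept evenly loaded preparations in which pS6 and pPRAS40 decline. Total AKT may decrease, but it need not. Phosphorylated AKT generally increases with this drug despite inhibition, yet it can decrease in some systems, so determine its direction in preliminary organoid experiments.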